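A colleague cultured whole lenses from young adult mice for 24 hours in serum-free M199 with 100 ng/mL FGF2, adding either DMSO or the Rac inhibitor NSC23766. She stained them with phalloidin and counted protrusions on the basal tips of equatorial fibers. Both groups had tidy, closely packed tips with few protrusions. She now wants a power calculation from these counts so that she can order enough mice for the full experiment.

The power calculation should wait, because the medium may have hidden the effect she wants to size. FGF suppresses Rac-dependent protrusions, leaving a Rac inhibitor little to remove. Her 100 ng/mL suits differentiation of epithelial explants, but intact lenses need only about 1 ng/mL for a day. Even 5–25 ng/mL suppresses protrusions further and crowds the tips. More mice would not repair that baseline.

She should repeat the pilot at 1 ng/mL FGF2, with NSC23766 at 100 µM and matched DMSO at no more than 0.2%. Doubling the inhibitor to force a difference would make the fibers abnormal.

She should also fix some lenses straight after dissection and align their images with the vehicle images at the equatorial fulcrum. Both should show smooth hexagonal bases in the youngest fibers and posterior lamellipodia in slightly older ones. The dose rests on mostly qualitative evidence, so if they differ, she should try 0, 0.5, 1 and 5 ng/mL and keep the closest match. A pilot in that medium can then supply the variability for her calculation.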